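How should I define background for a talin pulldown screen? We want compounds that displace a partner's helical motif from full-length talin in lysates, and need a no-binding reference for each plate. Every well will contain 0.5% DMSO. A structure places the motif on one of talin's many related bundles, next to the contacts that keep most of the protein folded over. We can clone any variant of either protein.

Solvent effects are the common concern, but your DMSO is the same throughout. What matters more is that the obvious piece to remove may be controlling other pieces. Deleting such a part reports on everything it held back, as well as on itself. In gene enhancers, mutating one factor's sites can unleash a repressor, so the result reflects a second factor that had seemed idle.

For you, the idle-looking players are the other bundles. A talin lacking the known site could give a "background" higher than your signal, inverting your inhibition scale.

Deleting or destabilising a proven talin domain can increase recovery, probably because wild-type masks other sites that outweigh it. Build your reference from the partner instead, by deleting its motif or changing the most buried hydrophobic residues to alanine. That should prevent binding at every bundle. Before screening, compare it with intact partner and tag alone in at least three experiments, normalised to captured bait. Make sure that wild-type clears that reference, because its masked signal may leave little room to detect inhibition.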